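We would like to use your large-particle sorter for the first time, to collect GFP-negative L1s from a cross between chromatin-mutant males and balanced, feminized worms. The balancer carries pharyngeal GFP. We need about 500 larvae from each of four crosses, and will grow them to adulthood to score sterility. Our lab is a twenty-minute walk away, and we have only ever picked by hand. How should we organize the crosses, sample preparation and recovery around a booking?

Plan to bring freshly hatched, unfed L1s, and book a short pilot first to check yield and GFP separation. With homozygous fathers, expect about half the larvae to be negative. Aim for 3,000 larvae per cross to cover losses.

The timings below assume 20 °C, but keep any maternal genotype and temperatures that already give your phenotype. If the fathers are mes-3, sterility appears to need mes-3/+; fem-2(ts) mothers. Raise those at 24 °C to feminize them, then mate and rear offspring at 15 °C, allowing nearly twice as long. Check any other conditions on hand-picked larvae first.

1. Three days before sorting, pick about 150 L4 females per cross and mate them with 200 to 300 males across several small lawns. Use more for translocation balancers, which produce many dead embryos.
2. The day before, bleach the adults and laid eggs, wash three times, and hatch overnight in M9 with rocking. Keep starvation equal across crosses, since it can affect fertility.
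3. That morning, pass the larvae through a 20 to 40 µm mesh and dilute to roughly one per microliter. Carry them in an insulated box without ice, along with N2 and balanced L1s for gating, and spare seeded plates.
4. Allow about two hours. We would gate on size and GFP, flush between crosses, and dispense around 100 larvae per plate.
5. Grow them at your assay temperature, remove any green animals, and separate the sexes by L4.

Half will be male, so double everything if you need 500 daughters. If those daughters are also feminized, mate them before scoring sterility. Should the sort fall short, hand picking under fluorescence can make up the numbers.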